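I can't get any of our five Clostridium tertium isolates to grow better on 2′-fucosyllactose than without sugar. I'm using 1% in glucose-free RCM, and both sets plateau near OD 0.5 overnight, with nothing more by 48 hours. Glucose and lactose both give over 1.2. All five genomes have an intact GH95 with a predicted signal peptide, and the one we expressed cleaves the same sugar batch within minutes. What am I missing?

I'd suspect the RCM first. It can mask 2′-fucosyllactose use that appears in yeast-Casitone medium in C. perfringens. The mechanism is unclear and C. tertium may differ, but your active, probably secreted GH95 fits. Growth on glucose and lactose doesn't exclude this, since neither needs the fucosidase.

Run RCM beside yeast-Casitone medium (YCFA without fatty acids) for 48 hours with 1% 2′-fucosyllactose, each with no-sugar, lactose and uninoculated controls. Check that your RCM is free of starch, which raises background and could repress expression. Even if growth looks negative, run supernatants on TLC with 2′-fucosyllactose, lactose and fucose standards. Substrate loss with extra growth or fermentation acids shows use.

If both media fail, add filter-sterilised recombinant enzyme to a 2′-fucosyllactose culture, alongside enzyme without sugar, lactose alone, and lactose plus fucose (about 0.7% and 0.3%). Rescue means native fucosidase activity is the bottleneck. To induce it, try precultures with 0.5% porcine gastric mucin or 0.1 to 0.2% fucose, or add 0.05% lactose as a starter, with matched controls.

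To check export, incubate supernatant, washed cells and lysate separately with 2′-fucosyllactose itself, as GH95 enzymes can miss pNP-fucoside. Activity only in the lysate points to export or uptake, while none anywhere points to expression, which RT-qPCR can confirm.

For now, record each isolate as "undetermined". If the sugar stays intact across media while a known user consumes it, report "use not detected", listing the conditions. The enzyme may normally serve to strip fucose from mucin.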